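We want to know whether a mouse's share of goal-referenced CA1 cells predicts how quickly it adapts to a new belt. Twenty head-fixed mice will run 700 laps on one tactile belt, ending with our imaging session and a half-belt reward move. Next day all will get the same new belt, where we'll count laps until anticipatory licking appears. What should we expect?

Reply: Your new setting is also the animals' second, which often muddles novelty with the effects of previous learning. CA1 can turn strongly toward goal referencing on a second belt and remain so after matched training. Labs get mixed results, so you would need to check that if you were attributing a between-belt difference to novelty.

Your cell fractions, however, are all measured before the switch. A bias may well develop the next day, but it can't alter them, and any influence on licking is part of the adaptation you want to predict.

Run it as written. Expect a mixture of goal-referenced, space-referenced and intermediate cells, though whether it predicts learning is an open question. Record about 100 laps on each side of the move, calculate one goal fraction per mouse, and correlate it with laps to criterion.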